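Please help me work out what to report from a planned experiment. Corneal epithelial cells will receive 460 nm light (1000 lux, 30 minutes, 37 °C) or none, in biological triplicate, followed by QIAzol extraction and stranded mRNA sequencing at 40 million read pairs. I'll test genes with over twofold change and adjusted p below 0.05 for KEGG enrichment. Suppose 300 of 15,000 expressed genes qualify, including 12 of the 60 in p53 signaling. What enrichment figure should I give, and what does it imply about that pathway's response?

I start with what chance would give. Since 300 of 15,000 genes is 2%, I expect 1.2 hits among 60 pathway genes if the pathway is no more responsive than the rest. Twelve is 20%, a tenfold enrichment, with a hypergeometric p of roughly 2 × 10⁻⁹. That comfortably survives correction across a few hundred pathways.

Could the cutoffs have created this? The count responds to genes crossing a threshold, which favours well-measured transcripts, and a few borderline genes could come or go. But the same rule applies to the background, which is properly limited to expressed genes, and even losing half the hits would leave about fivefold enrichment. Threshold choice could alter the exact figure but is very unlikely to explain it.

I also ask what else gives this signal. The KEGG set includes cell-cycle and apoptosis genes that other stress responses regulate, and the count ignores direction.

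I would report tenfold enrichment (12 of 60 versus 300 of 15,000), with the adjusted p value and each gene's direction. It shows that p53-pathway genes are disproportionately represented among the light-responsive transcripts. It does not imply that all 60 shifted, and calling it p53 activation would depend on direct targets such as CDKN1A and MDM2 rising.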